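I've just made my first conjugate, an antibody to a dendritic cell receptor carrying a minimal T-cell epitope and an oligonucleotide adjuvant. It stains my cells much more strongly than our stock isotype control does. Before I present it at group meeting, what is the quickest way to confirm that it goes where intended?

Check whether the cargo contributes to that brightness. Oligonucleotides and at least one minimal epitope can bind dendritic cells without the receptor, even on ice, and your stock isotype misses this. Load an isotype with matching cargo, then stain receptor-high and receptor-low cells with each conjugate below saturation. Fifteen minutes beforehand, add 100 µg/ml unlabelled antibody, 15 µM free peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide, individually and combined. Whichever competitor lowers staining points to a binding route. If peptide does, lengthen it or, better, fuse the whole antigen genetically, then retest.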